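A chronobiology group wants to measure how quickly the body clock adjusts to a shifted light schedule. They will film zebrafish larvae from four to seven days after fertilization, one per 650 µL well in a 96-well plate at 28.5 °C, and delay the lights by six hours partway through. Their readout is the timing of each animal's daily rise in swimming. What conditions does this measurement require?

Swimming reflects both the clock and the surroundings, so the medium should stay constant. Concentration is salt divided by volume. Evaporating a fraction f therefore multiplies it by 1/(1 − f), and losing one tenth adds about 11%. Daily refilling resets this abruptly, creating another 24-hour cycle that might affect swimming, although that is untested.

Removing the cycle requires stopping evaporation. Fill the wells, dry their rims, apply optical adhesive film, and leave it on throughout. Larvae tolerate this despite the apparent oxygen risk. Trapped bubbles can disrupt tracking, so omit those wells. Verify that unshifted controls remain strongly rhythmic.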